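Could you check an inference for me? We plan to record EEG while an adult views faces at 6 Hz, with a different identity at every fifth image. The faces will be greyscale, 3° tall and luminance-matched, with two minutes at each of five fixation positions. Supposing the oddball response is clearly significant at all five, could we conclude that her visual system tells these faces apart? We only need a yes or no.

Your stimuli are small and fleeting, a combination that can weaken a discrimination response, possibly because one glance yields too little detail. That misleads when someone interprets a missing response, or takes its amplitude as a measure of ability. With 3° faces and your recording time, only about one young adult in seven is significant at all five positions, and detection doesn't level off until about 6.7°.

You, however, are supposing a clear response everywhere, and asking only whether it exists. Small faces may well have reduced it, but a reduction cannot create five significant results. So yes, you could draw that conclusion. Keep your stimuli, sum the oddball harmonics over occipitotemporal electrodes, and report each position against the usual criterion of z > 1.64.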